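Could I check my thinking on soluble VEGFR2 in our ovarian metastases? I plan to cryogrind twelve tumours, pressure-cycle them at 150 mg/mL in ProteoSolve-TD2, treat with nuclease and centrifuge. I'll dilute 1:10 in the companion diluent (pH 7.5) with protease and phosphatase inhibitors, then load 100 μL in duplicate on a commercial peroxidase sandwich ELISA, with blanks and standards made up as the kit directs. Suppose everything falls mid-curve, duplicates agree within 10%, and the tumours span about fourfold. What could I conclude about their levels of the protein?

You could conclude that the tumours differ by roughly fourfold in extractable, immunoreactive VEGFR2 per gram of tissue, and rank all but the close neighbours.

The one thing I'd pause over is the TD2 reaching the plate, since your standards won't contain it. Could that create the spread? It is diluted tenfold into its companion diluent at a pH that suits antibodies, and in a standard sandwich assay it is washed away before the peroxidase conjugate and substrate go in. That leaves a possible effect on capture, but every tumour carries the same amount of buffer, so any bias should shift them all by a similar factor. It wouldn't make one read four times another. With mid-curve readings and duplicates within 10%, the spread is also far beyond assay noise.

So I'd go ahead. Your wells contain the equivalent of 15 mg of tissue per mL, so dividing pg/mL by 15 gives pg per mg. I'd report that as kit-equivalent VEGFR2 in the extract, which includes any solubilised membrane receptor the antibodies recognise.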